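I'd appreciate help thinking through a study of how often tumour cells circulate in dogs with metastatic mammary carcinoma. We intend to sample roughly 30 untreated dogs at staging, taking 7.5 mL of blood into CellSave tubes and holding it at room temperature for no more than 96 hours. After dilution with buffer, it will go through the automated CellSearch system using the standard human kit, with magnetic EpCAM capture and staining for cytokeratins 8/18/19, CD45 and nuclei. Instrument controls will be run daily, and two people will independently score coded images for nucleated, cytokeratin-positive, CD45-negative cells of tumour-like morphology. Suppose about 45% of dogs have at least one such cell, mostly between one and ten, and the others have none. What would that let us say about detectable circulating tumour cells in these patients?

The main question is whether human reagents could make normal canine blood cells look like tumour cells. The tube's EDTA prevents clotting, while its preservative stabilises cells but may slightly alter epitopes and autofluorescence. Dilution, centrifugation and transfers mainly lose cells. The magnetic particles and cartridge carry over some leukocytes, permeabilisation exposes their interiors to antibody, and the nuclear dye stains them all. Since human CD45 antibody may recognise dog leukocytes poorly, CD45 negativity could be a weak safeguard.

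A false count, however, also requires convincing cytoplasmic cytokeratin staining and tumour-like morphology. Leukocytes essentially lack these keratins, which are well conserved in canine epithelium, and nonspecifically stained granulocytes usually reveal themselves by their granules and lobed nuclei. With tens of millions of leukocytes per tube, broad cross-reactivity should produce events in nearly every dog, whereas over half have none. Occasional artefacts could explain some single-cell positives, but are unlikely to explain counts ranging up to ten. Daily instrument controls do not test this, so blood from tumour-free dogs would be a useful measure of that background.

The likelier error is undercounting. Human EpCAM antibody may capture canine cells less efficiently, and tumour cells with little EpCAM will escape. Moreover, at an average of one recoverable cell per tube, about 37% of tubes would be empty by chance. These effects could substantially understate how many dogs shed cells, but they do not invalidate a frequency defined by this assay.

The result would support saying that about 45% of untreated dogs with metastatic mammary carcinoma have CellSearch-detectable circulating tumour cells in 7.5 mL of blood, usually in low numbers. With 30 dogs, the 95% confidence interval is roughly 28–63%. The cells are identified by phenotype, single-cell positives are the least certain, and a zero does not establish absence from the circulation.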